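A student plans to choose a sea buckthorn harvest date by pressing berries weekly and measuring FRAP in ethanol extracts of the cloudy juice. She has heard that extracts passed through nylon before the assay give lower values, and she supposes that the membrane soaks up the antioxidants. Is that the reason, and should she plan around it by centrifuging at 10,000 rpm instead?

**1. Is binding to nylon the explanation?**

It might contribute, but that has not been demonstrated. Neither has the alternative, that reactive compounds are discarded with the pulp. What is known is that extracts of this juice give lower FRAP values when clarified before the reaction than when filtered after it.

**2. Would centrifuging solve her problem?**

No. Spinning first also lowers the readings, and the stage at which solids are removed generally matters more than the equipment used. Nor should she assume that every week will be affected equally. In the Folin assay, the shortfall ranges from about a fifth to a third depending on the sample. Similar unevenness in FRAP could change which date looks best.

**3. How should she compare the harvests?**

She should complete the FRAP reaction on uncleared extract and filter through 0.22 μm Nylon 66 immediately before reading. Standards and reagent blanks need the same filtration, and each extract needs a blank without colour reagent. Without claiming that these higher numbers are the true antioxidant content, she should choose her date from the series measured this way.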